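Preparing a sample can remove exactly what you came to count. Survey deer hides for parasitic worms, and you'll find the species whose nodules stick to skin. You may miss a second, whose nodules mostly stay over the back muscles when the animal is skinned.

Or assemble the protein vimentin with zinc. Light microscopy shows large bundles, yet electron microscope grids show little, probably because the bundles stick poorly or rinse off. Both methods report only what survives handling.

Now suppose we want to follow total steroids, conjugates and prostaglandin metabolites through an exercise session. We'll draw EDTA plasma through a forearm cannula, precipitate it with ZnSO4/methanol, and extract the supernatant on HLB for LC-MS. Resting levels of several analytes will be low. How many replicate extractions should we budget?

Notice that every replicate sheds the same fraction, and averaging can't restore a consistent loss. Our protein pellet corresponds to the carcass or the rinse, and probably takes bound analytes with it. A resting hormone could go undetected three times over and seem to appear only with exercise.

So fix recovery first. Give the plasma 15 minutes at 37 °C with 0.4 mg/mL proteinase K and 5 mM calcium chloride before precipitating. This improves recovery. Phosphoric acid can reduce it, which no analogy would have told you. Load onto HLB at 25% methanol, then set your replicate number from the scatter among digested aliquots of resting plasma.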